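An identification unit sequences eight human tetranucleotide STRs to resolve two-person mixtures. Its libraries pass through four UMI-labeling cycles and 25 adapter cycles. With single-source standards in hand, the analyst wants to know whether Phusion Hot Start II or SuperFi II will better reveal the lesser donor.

Slippage during labeling makes a shortened molecule whose descendants share one UMI and can win its consensus vote. Differences between labeling enzymes therefore survive consensus, and can exceed adapter-enzyme effects even beforehand. Proofreading and binding domains, which both candidates possess, do not reliably predict slippage, so it must be measured.

Change only the labeling enzyme on the standards. Compute S = (reads one repeat short)/(assigned reads) per locus, raw and after consensus, and favor the smaller S. Anticipate about half as much with Phusion, although support beyond a few loci is lacking.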